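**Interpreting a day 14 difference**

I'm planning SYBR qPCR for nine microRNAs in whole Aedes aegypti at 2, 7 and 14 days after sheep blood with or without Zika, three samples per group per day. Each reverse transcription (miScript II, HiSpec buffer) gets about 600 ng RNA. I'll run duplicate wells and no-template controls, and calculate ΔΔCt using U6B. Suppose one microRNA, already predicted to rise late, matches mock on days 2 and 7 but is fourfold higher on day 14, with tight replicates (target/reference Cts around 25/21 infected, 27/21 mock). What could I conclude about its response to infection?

Everything is normalised to a single reference, U6B, so a fall in U6B during infection could masquerade as a rise in the microRNA. That would require U6B to come up about two cycles later in infected samples. Here it reads 21 in both groups from the same RNA input, and the whole shift lies in the target.

You could conclude that this microRNA is about fourfold more abundant in whole Zika-exposed mosquitoes at day 14 (ΔΔCt = −2, assuming near-doubling per cycle), with no detected difference on days 2 or 7. The time-matched mocks account for age and blood feeding, so this supports your predicted late response. Run the statistics on the three biological ΔCt values per group.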